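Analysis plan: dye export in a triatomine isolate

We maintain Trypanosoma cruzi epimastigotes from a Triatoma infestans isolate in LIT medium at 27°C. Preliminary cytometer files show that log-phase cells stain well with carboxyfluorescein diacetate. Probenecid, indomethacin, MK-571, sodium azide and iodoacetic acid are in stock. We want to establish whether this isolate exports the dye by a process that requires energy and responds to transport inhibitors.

The primary analysis will use cells assayed at 37°C, with a parallel 27°C arm describing transport at insect temperature. At 27°C alone, probenecid, indomethacin and azide may shift so few cells that real transport is missed. Warming can enlarge the shift severalfold, probably because controls clear dye faster.

1. We will titrate around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571, the most ABCC-selective inhibitor, since low doses can hide inhibition. These samples and their vehicle controls will use RPMI.
2. For energy depletion, cells will first spend 60 minutes in glucose-free PBS with 40 mM azide or 1 mM iodoacetic acid. They and their controls will remain in PBS. We will also compare media with and without glucose.
3. One million cells per tube will load with 5 µM carboxyfluorescein diacetate for 30 minutes at the assigned temperature, with inhibitor or vehicle. An aliquot will go on ice.
4. After 10 minutes at 1,000 × g, cells will be resuspended in prewarmed, dye-free medium with the same transport inhibitor for 30 minutes at that temperature.
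5. Cells will be spun, resuspended in cold PBS and held on ice for acquisition.

Within each temperature, we will gate at the matched control's 95th percentile and subtract the control's positive percentage. Median fluorescence will give the inhibition index (treated/control) and efflux index (after loading/after efflux). The iced aliquots will reveal altered loading, and every treatment will have a viability check at 37°C.

Extra retention in viable, comparably loaded cells at 37°C will support ABCC-like activity even if the 27°C response is faint, although it will not identify the transporter. The temperature advantage rests on one strain, so our two arms will also check whether it applies to this isolate.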